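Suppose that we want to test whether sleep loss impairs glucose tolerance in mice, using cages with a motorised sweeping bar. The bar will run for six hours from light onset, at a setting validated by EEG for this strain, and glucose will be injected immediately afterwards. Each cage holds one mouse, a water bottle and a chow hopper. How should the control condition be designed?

One might doubt that a bar keeps mice awake, but the EEG validation answers that. The harder matter is that the treatment occupies the hours that set the starting state for the assay. Subjects kept active may eat more, burn more or both, and a metabolic test reflects that recent history.

Mice roused by the bar might thus arrive freshly fed or underfuelled, and either could shift a glucose curve that we would attribute to sleep. With gentle handling, intake can more than double, and an apparent tolerance effect can vanish when neither group has food. Yet intake can also stay flat while weight falls about 5%. Because results conflict between laboratories, and a bar is a different method, we must check.

We first measure intake, less spillage, with the bar moving and stationary. We weigh each mouse at testing time on two baseline days and after treatment. If deprived mice eat extra, we match intake or, more conveniently for this assay, remove chow from both groups for the six hours. Extra eating does not rule out a deficit, so weight is checked regardless. If deprived mice lose more, equal intake is insufficient, and we add sleepers restricted to a matching loss, recording their sleep. Although this control needs validation, a curve that it reproduces should be regarded as possibly metabolic.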